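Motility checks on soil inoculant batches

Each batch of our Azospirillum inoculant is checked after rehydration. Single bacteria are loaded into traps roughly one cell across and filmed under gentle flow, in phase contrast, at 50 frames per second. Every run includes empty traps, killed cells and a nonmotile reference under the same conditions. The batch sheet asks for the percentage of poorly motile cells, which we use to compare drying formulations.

Most people would give each video one score, fit two Gaussians, and enter the lower weight. However, trapped swimmers can cycle through lively and quiet periods, so that entry may penalize a good batch however well it repeats. The size of this error is uncertain and must be measured for our organism.

1. Export each trap's mean intensity and calculate M(t) = SD(5-second sliding window)/SD(empty trap). This preserves the changes that one score hides.

2. Process the controls identically to establish the local baseline. Remove no sample cells on this basis, because weak movers overlap nonmotile ones.

3. Combine the M values with equal weight per cell, so that long videos do not dominate. If there are two modes, fit two Gaussians and take the crossing of their weighted densities as the threshold. Otherwise, record the continuous distribution.

4. Inspect single-cell plots. This is the decisive check, because a cell that occupies both levels shows that quietness can be temporary. If none does, whole-video scoring is acceptable.

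5. Calculate q, the fraction of each cell's windows under the threshold, and time its quiet periods. Label q above 0.9 persistently slow, q below 0.1 persistently fast, and the rest switching. These limits are unvalidated, so test other limits and window lengths.

6. Enter persistently slow cells as a percentage of all cells, since switchers can evidently move fast. Attach all three fractions, the filming duration, and the number of persistently slow cells resembling the nonmotile reference. Log mean q separately, because it describes time spent slow.

7. Compare the entry with the whole-video estimate to gauge the bias, then repeat on shortened videos. If it is still declining at full length, mark it as an upper limit and extend filming.

8. Obtain error bars by resampling cultures and cells, because neighboring windows share frames.

9. Compare formulations in one trap design, since geometry may affect switching. M does not give free-swimming speed.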